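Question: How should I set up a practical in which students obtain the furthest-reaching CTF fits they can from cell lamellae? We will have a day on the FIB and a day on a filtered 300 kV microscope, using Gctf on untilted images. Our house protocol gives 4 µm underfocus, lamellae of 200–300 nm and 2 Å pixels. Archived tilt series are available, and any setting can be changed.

Best answer: Start from the fact that the program fits one value to a specimen that contains a range of values. In any such measurement, two things can hide fine detail. One is noise, which shrinks as you gather counts. The other is the smearing produced by the range itself, which shrinks only when you narrow the range.

The value here is defocus, and it varies through the slab, probably enough to erase the outer Thon rings. Students looking at a grainy image will naturally lengthen the exposure, watch a number improve, and leave believing that they have extended the fit.

That number is the confidence score. It climbs between about 1 and 9 e⁻/Å², but the maximum fitted resolution of untilted lamella images hardly moves. It varies with local thickness, so build the practical around milling.

Before the FIB day, have students take the image at zero tilt relative to the lamella from each archived series, and enter score and fitted resolution in separate columns. They should measure thickness in the matching tomograms, plot resolution against it, and choose a milling target. About 180 nm is a sensible first ceiling, though it is no sharp threshold, and the plot will have scatter. On the microscope day, have them hold the dose at the archive's value and test whether their lamellae really are thinner and fit further.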